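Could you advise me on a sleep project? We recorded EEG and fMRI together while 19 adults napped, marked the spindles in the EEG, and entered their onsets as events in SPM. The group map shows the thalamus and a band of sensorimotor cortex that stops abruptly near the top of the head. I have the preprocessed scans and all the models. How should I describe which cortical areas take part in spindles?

First find out whether SPM tested the cortex beyond that edge. EEG cables may darken nearby tissue, and by default SPM drops any voxel that fails to exceed 80% of the global mean in every volume. A voxel lost in one sleeper is lost for the group, whatever statistical threshold you choose.

Lay the group mask and all 19 individual masks over the anatomy, and calculate how much sensorimotor cortex each includes. Compare any holes with the mean functional images and your cable route.

If excluded cortex is dim but has signal, take each sleeper's normalised, smoothed mean image, M, and average these to get G. Multiply each of that sleeper's smoothed volumes by G / M, avoiding near-zero denominators, and refit both levels. Darkening common to everyone will survive this, so if holes persist, lower the masking threshold and supply an explicit brain mask.

Rescaling has little validation and leaves temporal signal-to-noise unchanged. Recheck coverage, and see whether spindle estimates track regional attenuation, 1 − M / G. Describe cortex without usable signal as not assessable.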